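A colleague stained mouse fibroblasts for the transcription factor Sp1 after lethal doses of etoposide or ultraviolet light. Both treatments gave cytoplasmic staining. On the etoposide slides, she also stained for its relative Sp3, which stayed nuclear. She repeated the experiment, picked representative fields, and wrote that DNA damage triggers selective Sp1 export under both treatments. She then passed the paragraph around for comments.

This conclusion would credit ultraviolet light with selectivity examined only under etoposide. The ultraviolet shift could be entirely nonspecific, however reproducible it is. She should stain Sp1 and Sp3 under both treatments at matched times before rupture, divide background-corrected cytoplasmic intensity by whole-cell intensity, and compare with untreated replicates. If only Sp1 shifts, release is selective relative to Sp3. If both shift, that treatment gives no evidence of Sp1-specific regulation. Meanwhile, she should mark specificity under ultraviolet light as untested and withdraw the shared mechanism.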